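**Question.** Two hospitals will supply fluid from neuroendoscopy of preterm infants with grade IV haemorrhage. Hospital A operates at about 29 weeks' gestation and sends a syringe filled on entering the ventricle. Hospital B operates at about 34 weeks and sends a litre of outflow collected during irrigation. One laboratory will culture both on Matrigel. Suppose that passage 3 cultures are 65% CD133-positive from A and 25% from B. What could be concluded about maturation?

**Model answer.** The groups differ in the stage of a washout at which they are sampled, as well as in age. Fluid that has rested against damaged tissue probably stores up the cells shed from it. Once that store is removed, replacement fluid may recover a different population, even in the same individual.

Hospital A samples the resting cerebrospinal fluid, and hospital B samples its replacement. Although the mechanism has not been tested, lavage cultures have less than half the CD133-positive fraction of first-draw cultures at passage 3. Collection alone could therefore produce the whole supposed gap. Attributing it to maturation would make older infants seem depleted of stem cells, and might lead to useful donors being excluded. An age effect remains possible, but nothing can be concluded about it. Sharing a medium does not rescue the comparison, since expansion leaves the difference between fractions in place.

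Both hospitals should send the first undiluted fluid, drawn gently into a 50 mL syringe before any Ringer's solution enters. Each syringe should be pelleted and cultured alone, with lavage excluded from the age analysis. CD133 should then be compared at the same passage, using several infants of each age and ideally both ages at each hospital.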